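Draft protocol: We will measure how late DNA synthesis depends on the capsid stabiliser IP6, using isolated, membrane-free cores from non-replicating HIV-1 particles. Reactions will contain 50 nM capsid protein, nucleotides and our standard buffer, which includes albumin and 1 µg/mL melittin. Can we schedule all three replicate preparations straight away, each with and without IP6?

Comments: A single omission judged by a final product can understate a requirement if a second mechanism fills in. Leaves with defective cell-to-cell transport still bleach in response to a mobile RNA, probably because it has other ways to travel. In enveloped particles, this little melittin can similarly allow late DNA without IP6.

That problem, however, arises from insufficient disruption of the particle, possibly leaving protective membrane. Your cores have no membrane to disrupt, so the melittin dose needs no calibration.

1. Schedule all three preparations as planned.
2. Run each with and without 40 µM IP6, alongside the usual no-dNTP control.
3. Calculate the late-DNA ratio within each preparation, and summarise the three ratios.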